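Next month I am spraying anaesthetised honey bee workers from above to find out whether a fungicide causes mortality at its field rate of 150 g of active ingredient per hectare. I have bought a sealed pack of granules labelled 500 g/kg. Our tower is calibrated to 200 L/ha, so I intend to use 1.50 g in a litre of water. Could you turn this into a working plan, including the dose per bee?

Find out what the granules contain before settling on 1.50 g. Even sealed, in-date products can run from roughly a quarter under their declared strength to more than a third over. That can far exceed the error of a calibrated tower, and your balance cannot reveal it. Weak granules would make the fungicide look safer, while strong ones would exaggerate harm. The evidence for that range is slim, so measure your own pack.

1. Have three representative portions analysed by validated liquid or gas chromatography against a certified standard. Check recovery and replicate agreement, and repeat anything surprising.

2. Calculate product mass (g) as 1000 × target rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × measured content (g/kg)]. If the content were 400 g/kg, you would need 1.875 g. Your original recipe would deliver only 120 g/ha.

3. Sample each stirred solution as you load it and have it analysed. An unexpected concentration points to settling, degradation, or a preparation or assay error.

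4. Promptly weigh a sprayed disc before, during and after each series. Each 1 µL/cm² represents 100 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha). Confirm that this delivered rate reaches 150 g/ha before drawing any conclusion about the field rate.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm², which gives about 1,600 ng at your target. That apparent exposed area applies to anaesthetised workers sprayed from one side, and can be roughly half as much again or little over half, depending on the product. For a specific dose, measure residues in extra bees frozen immediately after spraying.

If the analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is unavailable, request the lot's certificate of analysis, report nominal rates and add a higher rate to cover a shortfall.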